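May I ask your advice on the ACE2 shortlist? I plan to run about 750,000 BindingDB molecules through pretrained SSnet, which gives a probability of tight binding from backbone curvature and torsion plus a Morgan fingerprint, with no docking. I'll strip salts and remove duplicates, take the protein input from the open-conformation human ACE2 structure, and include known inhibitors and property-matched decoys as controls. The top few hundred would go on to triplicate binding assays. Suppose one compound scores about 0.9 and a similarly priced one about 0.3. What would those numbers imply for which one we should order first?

Order the 0.9 compound first. At the same price it is the better bet, assuming your known inhibitors score above the decoys as they should. The numbers express the model's confidence that each compound is a tight binder, so they don't imply threefold higher affinity or a literal 90% chance of success in your assay.

I do wonder about using only the open structure, since ACE2 closes around inhibitors. In docking that could matter a lot, because the pocket changes shape. But SSnet never fits a ligand into a pocket. It sees local backbone curvature and torsion, and closure is mostly a hinge movement of two subdomains whose internal folds stay much the same. Most of the protein input would therefore barely change, and the fingerprints wouldn't change at all. I could imagine close scores swapping places, but reversing a gap of 0.6 seems very unlikely.

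So I'd keep the open structure, put the 0.9 compound into the triplicate binding assays, and leave the 0.3 compound well down the list.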